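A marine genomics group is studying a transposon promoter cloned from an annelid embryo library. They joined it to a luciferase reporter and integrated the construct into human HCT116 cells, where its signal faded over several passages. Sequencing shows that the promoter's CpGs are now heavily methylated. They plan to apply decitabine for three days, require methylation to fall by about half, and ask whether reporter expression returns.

The cells receiving the drug are human, and only the promoter comes from a worm. Cytidine analogs become unpredictable when moved into invertebrate embryos, where they may halt development with little demethylation and several compounds must be screened. Decitabine is well established in HCT116, so the group's plan is appropriate.

The target follows from how methylation is copied. Replication pairs each old strand with an unmethylated new one, which DNMT1 then methylates. Decitabine incorporated into DNA traps and depletes that enzyme. If a fraction f of maintenance fails, old strands retain methylation m while new strands reach m(1 − f). Their average is m(1 − f/2). After k divisions, ignoring new methylation, the remaining share is (1 − f/2) raised to the power k. With half of maintenance blocked for three divisions, about 42% remains, so halving is realistic.

They should treat growing cultures with a standard submicromolar dose, renewed daily, beside solvent controls. They can then check viability, confirm the loss at the promoter and compare luciferase per viable cell.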